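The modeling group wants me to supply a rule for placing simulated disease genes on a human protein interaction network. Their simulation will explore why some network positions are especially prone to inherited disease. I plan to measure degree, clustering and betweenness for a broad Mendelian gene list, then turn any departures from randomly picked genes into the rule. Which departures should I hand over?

I should derive the rule from a comparison with function-matched non-disease genes. In human networks, functional makeup supplies part of the departure from random genes, so I could otherwise encode an exaggerated or even backward disease effect. Matching shrinks most gaps, though many survive.

I'll generate 1,000 random sets and 1,000 matched ones, the latter by accepting single-gene swaps that lower the summed squared mismatch in biological process term counts. The modelers will see both comparisons, but their rule will take its sizes and directions from the matched one, where I expect betweenness to stay high.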